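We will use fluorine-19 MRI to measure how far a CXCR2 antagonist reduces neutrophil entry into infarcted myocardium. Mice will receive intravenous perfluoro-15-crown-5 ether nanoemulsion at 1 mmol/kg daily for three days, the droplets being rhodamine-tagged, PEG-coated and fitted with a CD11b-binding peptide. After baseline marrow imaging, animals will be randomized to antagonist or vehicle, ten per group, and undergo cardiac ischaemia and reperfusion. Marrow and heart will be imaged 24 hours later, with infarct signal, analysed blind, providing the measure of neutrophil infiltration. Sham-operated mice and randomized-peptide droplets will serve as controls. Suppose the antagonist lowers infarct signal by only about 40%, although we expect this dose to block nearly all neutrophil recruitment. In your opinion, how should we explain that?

My first question is which cells carry the fluorine, since MRI counts it wherever it sits. CD11b is abundant on neutrophils, but also on monocytes and many macrophages. Those cells readily engulf droplets anyway, and although PEG reduces that uptake, the peptide gives them a specific route back in. Three days of dosing should therefore label both neutrophils and monocytes, including the splenic monocyte reserve.

Could the other cells supply as much as 60% of the signal? Neutrophils usually outnumber monocytes in the infarct at 24 hours, but monocytes are already arriving, mainly through CCR2, and a CXCR2 antagonist would largely spare them. As a rough illustration, if they made up a third of the labelled cells and each carried three times as much fluorine, they would supply 60%. That is quite plausible. The controls wouldn't expose it, because shams lack the infarct and randomized-peptide droplets test dependence on the peptide, which monocyte labelling would also show.

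I also consider free droplets leaking through damaged vessels. PEG prolongs circulation, so some could contribute, but at least a day will have passed since the last dose, and the randomized-peptide animals should indicate the size of that background. Incomplete drug action is possible too, since neutrophils respond to complement and leukotriene B4, but I can't infer it from a signal with such a large likely contribution from other cells.

My leading explanation is that the antagonist removed much of the neutrophil signal while labelled monocytes and macrophages supplied most of the remainder. A 40% fall is compatible with nearly complete neutrophil blockade, though it doesn't prove it. I would digest the hearts after imaging and measure absolute cell numbers and rhodamine per cell, using Ly6G, Ly6C and CD64 to separate the populations. Until then, I would call the endpoint myeloid cell signal.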